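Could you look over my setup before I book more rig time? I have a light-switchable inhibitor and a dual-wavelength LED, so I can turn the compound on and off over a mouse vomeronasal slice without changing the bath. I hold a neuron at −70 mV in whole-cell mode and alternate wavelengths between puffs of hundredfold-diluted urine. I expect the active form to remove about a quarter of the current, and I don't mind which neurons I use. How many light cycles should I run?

Change the stimulus before counting cycles. Optical switching avoids solution exchange, but your urine response will still be a few picoamperes, and a quarter of that sits near the noise.

Puff 10 nM 17β-estradiol 3,17-disulfate, known as E1050, for 5 s instead. A responsive cell should deliver something like 500 pA, giving you a light-dependent difference of around 125 pA. Spend your rig time searching the apical layer. Expect at least nine misses in ten, and possibly far more.

In your first responders, check that the current really is large and stable, as that figure comes from a small body of work in mutant mice. Also test both wavelengths without inhibitor, keeping DMSO constant.

Use repeated control puffs to find a spacing that allows recovery, and measure their coefficient of variation. For n cycles, your standard error is approximately CV × √(2/n). If the CV is 0.10, five cycles bring it under 0.07. Compute 1 − I(active)/I(inactive) in each neuron, and make sure that switching back restores the response.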